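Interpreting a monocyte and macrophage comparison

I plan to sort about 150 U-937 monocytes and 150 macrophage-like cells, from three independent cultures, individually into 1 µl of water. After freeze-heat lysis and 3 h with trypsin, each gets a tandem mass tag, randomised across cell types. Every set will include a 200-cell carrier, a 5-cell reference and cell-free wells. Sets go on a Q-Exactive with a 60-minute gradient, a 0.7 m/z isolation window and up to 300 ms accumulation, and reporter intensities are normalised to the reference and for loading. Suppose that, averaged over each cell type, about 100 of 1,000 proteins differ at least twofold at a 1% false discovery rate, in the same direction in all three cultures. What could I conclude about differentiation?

A single cell supplies few ions per peptide, and adsorption to the well and transfer surfaces removes some material before the carrier can protect it. Individual readings will therefore be noisy. The comparison, however, averages many cells. Even with 100% error per reading and a protein seen in only 50 cells of each type, the error on the difference would be roughly 20%, well short of twofold. Counting noise will hide weak changes, but it would not produce 100 differences with consistent directions in three cultures.

The tags and carrier also do more than their intended jobs. Isotopic impurities spill carrier signal into certain channels, and co-isolated peptides contribute reporters despite the narrow window. Because tags are randomised, neither effect should favour a cell type, and the cell-free wells reveal the background. Their main effect is to compress ratios, so real differences may be larger than measured.

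Handling deserves attention because randomising tags cannot balance it. The macrophage-like cells adhere and must be detached, which can clip surface proteins if a protease is used, and they may carry more bound serum protein. Water and freeze-heat lysis also favour soluble proteins, while heat limits endogenous protease activity before trypsin is added. These effects could explain particular surface or serum hits, but brief harvesting is unlikely to shift a tenth of the measured proteome twofold. Sorter fluid and digestion reagents are common to both types.

The supported conclusion is that differentiation under this protocol reproducibly remodels the U-937 proteome, with about 10% of the measured proteins changing at least twofold in average relative abundance. Loading normalisation removes overall differences in cell size, so these are changes in share of the recovered protein, and copies per cell may change differently. The averages do not establish whether every cell changes alike, or which proteins drive differentiation.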